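Does a sequence that ought to be detected always turn up?

In one selection for RNA switches, candidates are tethered to a short complementary strand, then released by a chemical. Those that fold over their own docking site wash away beforehand, so an excellent switch can be missed.

In soil surveys, bacteria are counted by copying a shared gene with primers. A group that matches the primers badly on paper can come out overrepresented, possibly because its competitors copy worse still.

In both cases, the output depends on how well each sequence survives the procedure, which must be measured separately.

**Exercise**

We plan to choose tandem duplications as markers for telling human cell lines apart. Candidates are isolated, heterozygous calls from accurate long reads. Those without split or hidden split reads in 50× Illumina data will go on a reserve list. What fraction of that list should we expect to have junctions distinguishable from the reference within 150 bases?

**Solution**

The list is defined by absence from a procedure's output, so it collects poorly recovered sequences along with uninformative ones. A distinctive junction can go missing like the good switch, and distinctiveness on paper guarantees read numbers no better than primer matching does. Answering "almost none" would write off useful markers.

The size cannot be deduced from these analogies. For such human data, expect about three quarters to be distinguishable, but crossed by very few correct reads, probably because they sequence poorly.

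Before rejecting any as reference-like, assemble its allele with 2 kb flanks. Find the fraction of 150-base junction windows that align better once the duplication is added to the reference, then count real reads crossing without error. A fraction of at least 0.5 with under five reads suggests poor sequencing.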